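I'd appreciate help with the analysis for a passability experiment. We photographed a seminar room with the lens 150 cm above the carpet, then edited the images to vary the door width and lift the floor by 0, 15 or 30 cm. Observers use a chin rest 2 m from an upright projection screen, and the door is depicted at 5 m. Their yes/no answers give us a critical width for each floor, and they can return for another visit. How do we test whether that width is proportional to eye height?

The usual analysis would divide by 150, 135 and 120 cm, and its flaw is that nobody has checked whether observers experience those heights. Their sense of eye level may lie far from the photograph's vanishing point. It may also be pulled upward by the edited floor, so that a 30 cm lift removes only around 20 cm of experienced height. You could then reject proportionality because of the denominator alone. The discrepancy varies between scenes, so you cannot borrow a correction.

First, bring observers back, repeat the passability trials, and follow them with an eye-level task. Leave the chin rest, posture and projection exactly as they were. Display all three floors with a constant 90 cm door, and have observers slide a thin horizontal line until it appears level with their eyes in the room.

Second, obtain eight adjustments per floor from everyone, four descending from the top and four ascending from the bottom. Shuffle the scenes, and mix in a blank display to expose any general tendency to aim high or low.

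Third, take each person's mean for each floor and find its screen distance h above the door sill in that particular image. Subjective eye height is H = hD/d, which with D = 5 m and d = 2 m is 2.5h. Separately note where the mean lies relative to the vanishing point. That tells you whether eye level rose even though height above the carpet shrank.

Fourth, divide each critical width by its own H and also by the geometric height. Estimate within-observer changes in both ratios, with confidence intervals. Then divide the fractional change in width by the fractional change in each height. Proportionality predicts flat ratios and a quotient of one.

Finally, put both analyses in the paper. Scaling to perceived height is still a hypothesis with little evidence behind it, and cues such as carpet texture may leave differences under either denominator.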